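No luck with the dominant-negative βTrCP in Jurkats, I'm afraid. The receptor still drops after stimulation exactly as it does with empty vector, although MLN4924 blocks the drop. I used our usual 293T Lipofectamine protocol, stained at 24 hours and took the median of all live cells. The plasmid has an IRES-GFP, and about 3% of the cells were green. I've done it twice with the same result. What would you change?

I'd change the gating first. With only 3% transfected, even complete rescue would barely move the median of all live cells.

1. Reanalyze your existing files, gating on live, single, GFP-positive cells. Compare the stimulated to unstimulated receptor ratio with that in equally green empty-vector cells, or GFP-negative cells in the same tube if your vector lacks GFP. Check compensation, and look at the brightest cells separately, since dominant negatives need high expression.

2. Switch to electroporation, because Jurkats lipofect poorly. Start with a million log-phase cells and about 2 µg of endotoxin-free plasmid, using your instrument's Jurkat program. Recover in warm, antibiotic-free medium and stimulate at 24 hours. Include a viability dye and collect at least 2,000 green cells.

3. Confirm that the construct is active. Give TNF at 20 ng/ml for 15 to 20 minutes and check for IκBα protection in green cells, by intracellular staining or blotting after sorting. Keep MLN4924 as your positive control.

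If electroporation is too harsh, use an inducible lentiviral construct. If IκBα is protected but the receptor still drops, try dominant-negative Cullin1 and then the other cullins, because MLN4924 sensitivity doesn't single out βTrCP. If blocking Cullin1 rescues, keep βTrCP as a candidate, since its dominant negative can protect one target yet miss another. Test it by knocking out βTrCP1 and βTrCP2 together, then adding each back separately, as they may not be interchangeable.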